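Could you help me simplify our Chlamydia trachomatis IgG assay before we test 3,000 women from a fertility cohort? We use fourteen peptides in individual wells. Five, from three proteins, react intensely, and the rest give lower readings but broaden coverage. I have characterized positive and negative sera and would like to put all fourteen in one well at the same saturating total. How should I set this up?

Start with the five intense peptides, each at one fifth of the total. Coverage from individual wells will not simply transfer, because mixtures usually give less signal than a serum's best peptide. The suspected reason is that antibodies seldom find identical neighbors for both arms. Strong peptides generally tolerate this, but relying on moderate ones can cost twenty points of sensitivity or more.

Test the mixture and individual peptides on the same sera with the same detection reagents, including weak and single-peptide reactors. Subtract each serum's no-peptide reading and derive a fresh cutoff for the mixture from your negatives. Small mixtures behave differently between labs, so you need this check even with five.

Divide each mixed signal by that serum's highest individual signal to obtain retention, treating weak reactors separately. Sera whose best signal falls below the new cutoff divided by typical retention may be missed.

Admit further peptides only when gains outnumber losses at equal specificity. Before starting the cohort, verify sensitivity on independent sera against the fourteen wells and your best single peptide.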